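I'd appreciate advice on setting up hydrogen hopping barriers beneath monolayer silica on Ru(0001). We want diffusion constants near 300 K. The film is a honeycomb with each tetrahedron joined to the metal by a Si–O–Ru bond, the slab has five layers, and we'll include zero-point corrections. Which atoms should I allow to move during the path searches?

With hydrogen, people tend to ask about zero-point energy, which you've already included. Your setup also resembles those in which a cover's unknown sideways position becomes a hidden input to the barriers. Under bilayer silica, allowing or forbidding sliding can change one by about 0.7 eV, probably by altering which part of a ring lies overhead. That system calls for both treatments.

The ambiguity requires a sheet that can slip over the metal at little cost. Yours is chemically attached at every tetrahedron, so shifting it would mean breaking bonds throughout the cell. The bonding sets its registry.

Use an ordinary single series. Fix the bottom two ruthenium layers, and free the remaining metal, the film and the hydrogen. Optimize the endpoints, connect them with nudged elastic bands, and convert the corrected barriers into hopping rates and diffusion constants.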